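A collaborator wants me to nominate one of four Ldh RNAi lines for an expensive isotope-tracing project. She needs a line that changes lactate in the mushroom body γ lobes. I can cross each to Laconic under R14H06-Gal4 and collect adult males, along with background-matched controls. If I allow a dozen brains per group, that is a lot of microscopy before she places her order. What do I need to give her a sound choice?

Her choice rests on a genotype comparison, so I can use fixed brains. Imaging each one live would buy dynamics she doesn't need. In these mushroom bodies, Laconic and Pyronic still separate genotypes after brief cold fixation.

I'll dissect in PBS, fix in ice-cold 4% paraformaldehyde for 30 to 45 minutes, and mount, treating every group identically. I'll excite at 458 nm and collect 480–500, 525–545 and 595–615 nm together, then remove background and autofluorescence by linear unmixing. For each lobe, I'll average YFP/CFP in one 1 μm slice through its widest part.

The direction is what I must get right. Binding reduces FRET, so Ldh knockdown raises the γ lobe Laconic ratio, meaning less lactate. Parallel Pyronic crosses should shift downward, and the Ldh-poor α lobes should show no detectable change. Together they guard against a uniform optical artifact.

Calling this a resting difference would take living flies, because dissection and early fixation might generate the lactate. I'll nominate the line with the clearest γ-specific Laconic rise over its control, described as a relative difference in fixed tissue.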